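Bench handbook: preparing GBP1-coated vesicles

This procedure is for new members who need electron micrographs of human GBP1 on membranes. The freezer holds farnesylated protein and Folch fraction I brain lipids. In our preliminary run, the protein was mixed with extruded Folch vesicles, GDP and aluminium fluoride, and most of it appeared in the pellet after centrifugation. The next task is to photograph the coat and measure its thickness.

1. Switch to brain polar lipid extract, or add 25% cholesterol to Folch and keep polar extract as a positive control. Plain Folch yields mostly free polymers, which also pellet. Supplementing it with 10% phosphatidylserine or PI(4,5)P2 will not help, because charge does not guarantee binding.
2. Carry plain Folch through as well. Results elsewhere are mixed, so this preference needs checking with our stocks.
3. Combine 10 µM protein with 0.5 mg/ml of 100 nm liposomes in magnesium-containing buffer. Add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, and leave for 10–15 minutes at room temperature. GTP gives only transient assembly.
4. Establish binding by FRET, with Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE in the vesicles. Excite at 495 nm and subtract directly excited rhodamine emission. A clear rise in I590/(I590 + I520) upon activation indicates binding.
5. Dilute tenfold, stain, and compare with a lipid-free reaction. Inspect between vesicles, since 59 nm discs mimic small coated liposomes and stacks mimic tubules.
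6. Measure only fringes that follow vesicle outlines in FRET-positive samples, so that polymers are excluded. Expect roughly 28 nm.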